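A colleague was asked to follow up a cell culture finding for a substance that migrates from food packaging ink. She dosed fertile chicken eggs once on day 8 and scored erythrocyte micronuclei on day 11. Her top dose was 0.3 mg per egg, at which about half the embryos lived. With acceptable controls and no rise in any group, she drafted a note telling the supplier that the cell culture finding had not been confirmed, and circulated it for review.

The note should wait. The run was properly conducted, but toxicity stopped it below 1 mg per egg, where a genotoxin can kill day-8 embryos without measurably increasing micronuclei. A single application on day 9 may permit about double to ten times the dose and uncover the effect.

My main request is a fresh day-9 range-finder reaching above 3 mg per egg, provided the substance dissolves. Carrying over 0.3 mg would leave any added tolerance unused. The usual bounds still apply, namely solubility, 100 mg per egg and a minimum of 40% viability. She should not build up the total through applications on days 8, 9 and 10, as there is no demonstrated gain in detection from doing so.

The definitive experiment needs a solvent control, a positive control and no fewer than three doses reaching the revised maximum, delivered onto the inner shell membrane. Toxic levels may need up to 18 eggs. Bleeding stays on day 11, with six viable eggs per group and 1,000 erythrocytes scored from each.

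For analysis, she should replace every count x with √x + √(x+1) before taking means. Validity requires a solvent mean no higher than its historical mean plus two standard deviations, and a positive control no lower than its historical mean minus two. A response is flagged if a dose mean exceeds the historical solvent mean by more than four standard deviations, or if a one-sided umbrella Williams test gives P < 0.05. It counts as positive when it also exceeds the historical range and either follows dose or can be reproduced.

If nothing emerges, her conclusion will be much better supported. The note should list the tolerated dose for each day and acknowledge that the later schedule rests on a small body of evidence.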